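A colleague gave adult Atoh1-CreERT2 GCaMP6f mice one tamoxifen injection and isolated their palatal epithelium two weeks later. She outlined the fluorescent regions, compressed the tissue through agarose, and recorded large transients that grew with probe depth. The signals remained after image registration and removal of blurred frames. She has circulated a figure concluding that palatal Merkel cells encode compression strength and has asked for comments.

Compression raises calcium in oral epithelial cells other than Merkel cells, and those cells can account for most Atoh1-CreERT2 labeling in adults. Her controls address movement but leave cell identity open. Large amplitudes are no reassurance, since non-Merkel signals can be the larger ones.

She should first stain whole mounts for GFP and the Merkel marker keratin 8 (K8), then divide double-positive area by total GFP-positive area. The answer could be as low as a tenth. That expectation rests on limited evidence, and a high value in her own cross would justify keeping it.

For now, the legend should say "labeled epithelial cells," except where individual responders are confirmed as K8-positive. For new recordings, I recommend VGLUT3-Cre, checked with the same stain. She should replace regional outlines with single cell bodies about 9–12 µm across, reject irregular patches, and accept only clustered cells if she extends the work to gingiva. Fura-2 imaging of epithelial Atoh1 knockouts would show whether such responses need Merkel cells at all.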